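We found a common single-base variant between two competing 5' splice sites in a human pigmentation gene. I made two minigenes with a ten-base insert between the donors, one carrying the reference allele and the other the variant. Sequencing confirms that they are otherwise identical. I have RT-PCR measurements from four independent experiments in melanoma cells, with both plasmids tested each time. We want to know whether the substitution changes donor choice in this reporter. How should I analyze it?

Compare the variant directly with the reference allele, using the data you already have. Calculate distal / (distal + proximal) for each sample, then subtract the reference value from the variant value within each experiment. Report the mean difference with its confidence interval and a paired t test, and plot all four pairs.

Baselines become troublesome when a supposedly neutral insert stands in for the absence of regulation. Such an insert can conceal an intronic element that suppresses the proximal site, making an equally active candidate seem inert. That situation calls for motif screening and several unrelated controls.

Your constructs, however, are the two alleles whose difference you want to measure. Neither is assumed to be neutral. Any activity in the reference allele properly belongs in the comparison, so a panel of unrelated inserts is unnecessary.

State the result as the effect of the substitution in this minigene and cell line. If the interval includes zero, say that no difference was detected and give the range still compatible with the data. The native gene may behave differently.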